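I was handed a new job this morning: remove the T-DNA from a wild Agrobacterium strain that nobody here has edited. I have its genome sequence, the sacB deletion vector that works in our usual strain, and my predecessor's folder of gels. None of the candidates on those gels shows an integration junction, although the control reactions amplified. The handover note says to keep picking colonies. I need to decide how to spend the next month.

A non-replicating donor must cross over before it disappears, and in some strains that essentially never happens. More picking or harsher counterselection won't help me then.

I'll use a replicating pVS1 donor, with FRT-flanked spectinomycin resistance and sfGFP between the arms, and sacB and eforRed outside them. I'll grow transformants overnight in liquid without antibiotics, then plate on M9 with spectinomycin and 10% sucrose. I want green colonies without red, meaning cassette kept and backbone gone. Success isn't assured, so I'll confirm replacement by PCR before removing the cassette with Flp.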